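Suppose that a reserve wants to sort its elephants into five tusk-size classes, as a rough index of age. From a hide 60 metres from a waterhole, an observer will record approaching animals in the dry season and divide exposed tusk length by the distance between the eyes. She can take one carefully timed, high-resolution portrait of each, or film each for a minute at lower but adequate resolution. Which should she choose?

Begin by asking whether the two lengths in the ratio respond alike to movement. Projection scales each by the cosine of its angle to the image plane. A ratio therefore cancels distance, but cannot cancel a rotation that affects only one of its terms. Extra pixels do nothing to restore the missing length.

As an approaching elephant raises or lowers its head, the eye spacing holds steady while the tusks swing relative to the lens. A tusk 25 degrees out of plane loses about 9% of its length. Animals just above a boundary will drop below it, and the reserve may appear short of older elephants. The geometry is certain, although how often it changes an elephant's class has to be checked, particularly as the tusks curve forward.

She should film, because a portrait that seems ideally timed offers little evidence that the tusk was seen at full length. Among frames in which the animal faces her, she should measure the one where the line from lip to tip is most nearly perpendicular to her view. For a subsample, she should also score the first acceptable frame and tabulate, by initial class, the proportion reassigned and the mean signed change. Hidden tilt should show up as net movement into larger classes. Unstable classes should be merged, and any animal scored from a lone image flagged as probably underestimated.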